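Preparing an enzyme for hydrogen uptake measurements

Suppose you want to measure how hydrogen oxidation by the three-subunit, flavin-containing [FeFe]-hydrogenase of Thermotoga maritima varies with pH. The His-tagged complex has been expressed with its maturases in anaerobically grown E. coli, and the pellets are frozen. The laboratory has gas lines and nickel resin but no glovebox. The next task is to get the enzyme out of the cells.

Sonicate the cells on ice in buffer containing 1 mM dithiothreitol and 2 mM flavin mononucleotide. A sealed tube of detergent cocktail seems safer, but it can yield a complex that purifies yet is tens of times less active. Oxygen is manageable during sonication: saturate every buffer with nitrogen, and flush pellets, suspensions and extracts with argon. The evidence is narrow and the cause unsettled, so adopt the additives and sonication together. Because some [FeFe]-hydrogenases reportedly fade faster without fresh dithionite, compare activity per milligram with and without it, after checking resin compatibility.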